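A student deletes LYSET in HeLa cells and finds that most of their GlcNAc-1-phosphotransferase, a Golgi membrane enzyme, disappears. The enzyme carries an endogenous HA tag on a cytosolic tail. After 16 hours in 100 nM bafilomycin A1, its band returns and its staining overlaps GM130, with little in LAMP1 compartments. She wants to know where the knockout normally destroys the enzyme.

**1. Ruling out lysosomes here would be a mistake. Why?**

Bafilomycin also stops Golgi acidification, and long exposure apparently blocks exit. An enzyme bound for lysosomes can therefore be rescued before it leaves. The restored band fits either blocked delivery or blocked digestion.

**2. Which experiment should she do next?**

She should isolate lysosomes without bafilomycin. She feeds wild-type and knockout cells dextran-coated magnetite for 24 hours and chases for 24 hours. Half the cultures receive E64d, leupeptin and pepstatin A for the last 24 hours, and half stay untreated. She homogenizes without detergent, captures lysosomes magnetically from the postnuclear supernatant, and checks for Golgi and endoplasmic reticulum contamination. Then she blots for HA, using long exposures and keeping the smallest bands.

**3. What would indicate delivery?**

After normalizing to LAMP1, she looks for more enzyme than in wild-type lysosomes, accompanied by fragments that staining can miss. Digestion may leave very little, so a knockout excess that emerges only with protease inhibitors also counts. Finding nothing in either set is inconclusive.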